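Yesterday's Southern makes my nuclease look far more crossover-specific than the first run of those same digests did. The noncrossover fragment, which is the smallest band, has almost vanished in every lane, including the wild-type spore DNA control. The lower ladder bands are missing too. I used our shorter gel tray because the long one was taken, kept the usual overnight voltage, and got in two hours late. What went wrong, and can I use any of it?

You almost certainly ran the noncrossover fragment off the end of the gel. The shorter tray and two extra hours would do it, and the missing lower ladder bands and loss in the wild-type control both fit. The apparent gain in crossover specificity is an artefact.

To confirm it, look at the stained gel photograph from before transfer. If the small ladder bands were already gone and the larger ones sat unusually low, that settles it. If they were present, suspect poor transfer or a membrane that missed the bottom of the gel.

Some of the work is still usable:

- The noncrossover values and crossover to noncrossover ratios are lost. Longer exposure or reprobing cannot recover them, and scaling to the wild-type control is unreliable because loss at the edge varies between lanes.
- The crossover and parental bands can be compared if they are well resolved, unsaturated and clear of the edge. Calculate crossover relative to the same parental bands on both blots, since total lane signal is now missing a component. Agreement is a useful technical check, though not a biological replicate.
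- The first run remains your best estimate of specificity, provided its controls looked right.

Rerun the remaining digests on the long tray with your original voltage and time, or redigest the same DNA if they are used up. Keep the wild-type spore DNA on the gel, and check that its usual ratio returns before interpreting the nuclease lanes.

If you are stuck with the short tray, reduce the run time roughly in proportion to gel length at the same volts per centimetre. A smaller tank also needs a lower voltage, because its electrodes are closer together. Before blotting, make sure a ladder band smaller than the noncrossover fragment is still on the gel. For overnight runs, use the power supply's timer, as a couple of hours of diffusion does little harm to kilobase fragments.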